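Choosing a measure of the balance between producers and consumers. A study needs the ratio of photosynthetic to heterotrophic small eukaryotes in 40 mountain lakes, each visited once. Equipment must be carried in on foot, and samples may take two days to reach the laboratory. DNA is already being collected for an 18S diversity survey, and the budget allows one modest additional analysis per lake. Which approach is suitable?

Use epifluorescence microscopy on samples fixed at the lake. DAPI staining shows the nuclei and chlorophyll fluorescence shows which cells have plastids, so both counts come from one filter. The 18S survey cannot give a dependable ratio, because gene copy numbers vary enormously and groups such as chrysophytes and cryptophytes include both pigmented and colourless members. Even with known heterotrophic lineages set apart, colourless cryptophytes may remain among reads assigned to photosynthetic genera.

1. Take 100 mL from the same water as the DNA, using the same prefilter, and define a size range, such as under 20 micrometres.

2. Fix immediately with glutaraldehyde to 1% final concentration. Carry it as premeasured 4 mL portions of 25% stock, double contained and away from the DNA kit, and wear gloves and eye protection.

3. Keep bottles cold and dark without freezing. Two days is acceptable, but chlorophyll fluorescence fades, so prepare slides on arrival.

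4. Stain 20 to 50 mL with DAPI at about 1 to 5 micrograms per mL and filter gently onto black 0.8 micrometre polycarbonate. Use the remainder for a denser second filter, since clear lakes can have few cells. Mount in low-fluorescence oil, store at minus 20 °C and count within a few weeks.

5. At 1,000 times magnification, find each nucleated cell under UV, then check for red plastids under blue light. Exclude picocyanobacteria, which lack a nucleus. Counting 200 cells per category gives about 10% standard error on the ratio. Record sizes too, as biomass and abundance ratios can differ considerably.

Before the survey, compare one sample prepared immediately with a portion held for two days, because faded algae get scored as heterotrophs. Report the result as pigmented to unpigmented cells, since many pigmented flagellates in mountain lakes also eat bacteria.

Flow cytometry is faster and is a good alternative if samples can be analysed promptly or flash frozen and the laboratory has a validated heterotroph protocol. Lugol's counts are better for larger algae and ciliates, or if cooling is impossible, but iodine masks the fluorescence needed to classify small cells.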